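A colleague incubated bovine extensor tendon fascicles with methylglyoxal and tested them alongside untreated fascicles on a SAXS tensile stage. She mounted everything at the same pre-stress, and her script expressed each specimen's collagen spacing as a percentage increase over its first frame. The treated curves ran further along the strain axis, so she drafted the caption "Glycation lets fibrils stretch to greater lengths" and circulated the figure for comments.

The figure cannot yet support that caption, because the script has hidden each specimen's starting period, D₀. Strong methylglyoxal treatment can lower it by a nanometre or two, approaching the entire extension of native fibrils to yield. Two groups could finish at an identical spacing while one showed nearly double the strain. Those magnitudes rest on limited rat-tail evidence, so she should recover her own first-frame values and compare their shift with her controls' extension.

If the shift matters, the main figure should show stress against D in nanometres. She should locate tissue yield with a 0.2% strain offset and read D there, inspecting the peaks and fitting two Gaussians to any that split. The treated-minus-control difference then separates as Δextension = ΔD_yield − ΔD₀. Each term needs a confidence interval, with batch included as a factor.

Stiffness should come from the maximum slope of smoothed fibril stress against D, in MPa/nm. Her percentages can stay alongside as valid measures of extension from mounting, but the caption stands only if ΔD_yield is convincingly positive.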